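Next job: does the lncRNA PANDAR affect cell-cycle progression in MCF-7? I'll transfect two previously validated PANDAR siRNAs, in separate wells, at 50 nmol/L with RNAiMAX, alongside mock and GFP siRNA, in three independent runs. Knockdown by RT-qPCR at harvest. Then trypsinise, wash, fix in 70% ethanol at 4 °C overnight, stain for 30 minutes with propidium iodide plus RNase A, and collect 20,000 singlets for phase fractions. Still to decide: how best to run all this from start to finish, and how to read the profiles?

Propidium iodide reports DNA content once RNA is digested: G1 is 2N, G2/M is 4N, and S lies between. Off-target silencing could shift these fractions, but it depends on sequence, so two different validated siRNAs are unlikely to produce the same artefact.

Proceed as planned. Transfect at 30–40% confluence and harvest at about 48 hours, still subconfluent, including floating cells. Reserve some for RT-qPCR, aiming for at least 70% knockdown. Add cold ethanol dropwise, acquire slowly on a linear scale, gate singlets and fit all profiles identically. Compare with GFP siRNA across runs; mock should match it. With both siRNAs, more G1 and less S indicates delayed S-phase entry, while more 4N suggests G2/M delay.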